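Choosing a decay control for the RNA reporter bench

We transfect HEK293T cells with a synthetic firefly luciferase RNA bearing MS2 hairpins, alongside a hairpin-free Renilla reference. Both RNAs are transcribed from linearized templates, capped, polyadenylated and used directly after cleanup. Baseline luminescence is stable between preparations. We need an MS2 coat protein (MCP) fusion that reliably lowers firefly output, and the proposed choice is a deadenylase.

Matching an effector to the RNA's structure can mislead when the target is circular, because it excludes cap and tail factors that still repress circles strongly. These reporters are capped, polyadenylated linear RNAs, so nothing useful is being excluded. Go ahead with the deadenylase.

1. Fuse CNOT7 to MCP. Tail shortening is a normal entry into mRNA decay, and recruiting this machinery is a standard way to repress a linear reporter.

2. Cotransfect the fusion mRNA with both reporters. Run parallel wells with an equal amount of Flag-MCP mRNA to account for binding alone.

3. Read both luciferases while the control signal is still strong, because transfected linear mRNA is short-lived. Divide firefly/Renilla with CNOT7 by the same ratio with Flag-MCP to obtain remaining output.

4. Verify that raw Renilla is steady and that firefly without hairpins is spared. This shows that the effect depends on recruitment.

5. Measure RNA abundance and tail length before reporting deadenylation and decay, since luminescence alone also reflects translation.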